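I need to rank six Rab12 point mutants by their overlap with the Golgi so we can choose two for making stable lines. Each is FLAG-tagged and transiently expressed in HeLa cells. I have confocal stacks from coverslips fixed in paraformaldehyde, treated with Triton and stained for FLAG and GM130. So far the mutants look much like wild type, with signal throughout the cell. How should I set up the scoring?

Collect new images first, because these scores would mostly reflect soluble Rab12, which obscures the Golgi pool whichever terminus carries FLAG.

Give rinsed, unfixed cells 5 minutes on ice with 40 µg/mL digitonin in 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Remove the released cytosol with detergent-free buffer at 1×, 5× (5 minutes) and 1×, then fix. Rank the remaining, extraction-resistant signal by GM130 overlap.

Not every lab finds this works, so first confirm that wild type shows a clearer Golgi than with direct fixation.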